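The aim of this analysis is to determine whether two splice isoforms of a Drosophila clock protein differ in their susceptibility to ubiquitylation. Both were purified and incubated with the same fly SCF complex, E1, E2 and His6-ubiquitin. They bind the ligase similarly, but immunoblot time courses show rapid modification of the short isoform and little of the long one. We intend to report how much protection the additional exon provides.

The ubiquitin in these reactions carries His6. That tag can inhibit modification in a substrate-dependent way, so the apparent protection might vanish with native ubiquitin. Neither similar binding nor the short isoform's strong response excludes this.

We will cross both isoforms with untagged and His6-ubiquitin in a single experiment, keeping concentrations, enzymes and sampling times the same. For each time course, we will express the unsaturated, unmodified band as a fraction of its starting value and subtract that fraction from one. The early slope, less its counterpart without ligase, will be the rate. Our reported effect will be the long-to-short rate ratio with untagged ubiquitin.

Should only the long isoform accelerate, we will attribute some or all of the original gap to the tag. Proportional acceleration of both would suggest a general reagent problem. An unchanged gap will prompt checks of folding, priming modifications and E2 choice before we credit the exon.

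Tag sensitivity has little evidence behind it so far and may not extend to this ligase. The crossed design tests it directly.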